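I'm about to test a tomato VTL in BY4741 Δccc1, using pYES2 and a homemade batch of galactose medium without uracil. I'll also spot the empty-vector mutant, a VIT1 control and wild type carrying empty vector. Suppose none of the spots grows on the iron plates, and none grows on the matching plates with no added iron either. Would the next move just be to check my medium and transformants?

A rescue signal arises when cells that can otherwise grow are held back by excess iron, and a transporter relieves that stress. Strain background can matter at that stage: Medicago VTL4 and VTL8 partially rescue Δccc1 in DY150 but not in BY4741. If your tomato transformants grew normally on the plain plate and merely matched empty vector on iron, you would retest in DY150.

In your scenario, though, nothing grows even without added iron, including wild type. You would not yet be measuring iron tolerance at all, so yes, ordinary troubleshooting is the right move.

Check the recipe for its nitrogen source, carbon source and supplements. BY4741 needs histidine, leucine and methionine even when pYES2 covers its uracil requirement. Streak the transformants on rich medium to see whether they are alive, and on a trusted batch of glucose medium without uracil to check selection. If they grow on both, concentrate on the galactose plates. Fix whatever is at fault, confirm growth without added iron, and repeat the assay with the same strain.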